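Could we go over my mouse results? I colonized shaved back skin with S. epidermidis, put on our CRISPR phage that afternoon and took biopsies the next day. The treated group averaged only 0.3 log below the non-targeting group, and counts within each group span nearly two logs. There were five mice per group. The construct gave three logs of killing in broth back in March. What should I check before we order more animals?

If you dosed in plain liquid, my best bet is drying, but this experiment can't rule out a useful effect. With that scatter, five mice per group would reliably detect only about 1.5 logs. A small dose can dry on skin in about 15 minutes, and cells probably need to stay moist for hours after adsorption to make the nuclease and guide. Apply the phage in a preservative-free hydrogel, checking that it retains activity and stays wet. The benefit is unconfirmed for S. epidermidis, so test it on explants.

First, titer the stock the mice received and repeat the March assay with the same strain and vehicle. If killing has dropped, make a fresh prep and sequence the spacer. Also check whether your non-targeting phage kills by itself, which would hide an effect without a vehicle group.

If the stock is fine, test moisture, contact and physiology. Drops also get groomed off, and follicles shelter bacteria. Colonize spare mouse or pig skin at 32°C and compare your original dosing, the same dose in gel, and 10^8 to 10^9 particles per cm² kept moist under a film dressing, each with matching non-targeting controls. Alongside, wash cells off untreated skin and challenge them immediately in adsorption buffer, with log-phase cells as a control. Good killing after washing off points to drying or access, which calls for hydrogel or occlusion. Poor killing points to cell state, so try earlier and repeated doses in gel.

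Next, reduce the scatter. Inoculate a marked area with a fixed volume, avoid clipper nicks and patches of regrowing hair, and average two or three punches per mouse. Plate on agar selective for your strain, since resident staphylococci can mask killing. Wash free phage out of homogenates before plating, and check carryover by spiking in a known number of cells.

Resistance is less likely after so little killing. If you kept colonies, retest about twenty in broth, and consider a second guide only if they have lost or altered the target.

I'd order animals once you get a repeatable log of killing on explants. Run a small colonization pilot, then allow about twelve per group to detect one log at your current scatter, including a vehicle arm and several cages per treatment.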